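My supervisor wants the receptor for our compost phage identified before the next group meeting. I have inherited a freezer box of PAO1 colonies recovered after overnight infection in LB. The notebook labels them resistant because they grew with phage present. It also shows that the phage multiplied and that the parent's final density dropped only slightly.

Calling these colonies resistant would be a mistake, since the parent survives too. Cells may display too little receptor in LB, letting sensitive survivors swamp mutants. I will first compare 24-hour growth curves, with and without phage, in LB and MOPS acetate medium with calcium and iron. Whichever visibly clears the parent, with a low infected-to-control area ratio, becomes my medium for preculture, fresh selection, purification and validation. Other groups have had mixed results with such switches, so I need to see that clearing myself before sequencing anything.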